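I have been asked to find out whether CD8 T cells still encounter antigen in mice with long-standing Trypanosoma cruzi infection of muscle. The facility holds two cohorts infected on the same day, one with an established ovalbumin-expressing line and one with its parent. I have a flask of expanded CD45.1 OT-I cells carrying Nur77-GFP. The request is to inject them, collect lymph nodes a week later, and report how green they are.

A division dye keeps a record of the whole week, whereas GFP can fade or reflect earlier culture. My two cohorts could therefore look equally green while differing severalfold in division. The evidence for that is narrow and comes from Toxoplasma, so I will record GFP too and see whether it separates them.

I will load the cells with CellTrace Violet just before injecting both cohorts. On day seven I will find donors by CD45.1, since the most divided ones will have lost their dye. Unlabelled host CD8 cells will define complete dilution.

For each node I need 100 × fully diluted donors / all donors. My answer is the ovalbumin cohort's mean minus the parental mean, which accounts for division driven by inflammation or culture. It must be reproducibly positive, with experiment treated as a block.

Could a distant node replace the parental mice? It could not, because leftover antigen or recirculating cells may make it just as positive, even with little parasite DNA there. Locating the encounter would take an earlier harvest.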